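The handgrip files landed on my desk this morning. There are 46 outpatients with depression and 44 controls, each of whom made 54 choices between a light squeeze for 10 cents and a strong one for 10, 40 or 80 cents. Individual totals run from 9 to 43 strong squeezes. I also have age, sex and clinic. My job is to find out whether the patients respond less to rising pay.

First I need the number of people in each group who chose hard on every trial. Such people can be about three times as common among patients. When they are, they lift the patient average, suggesting extra willingness at low pay and concealing a shortfall at high pay among the others. Normal random effects may not absorb them, so I would report their counts and fit the model with and without them.

The totals already settle this. The highest is 43 of 54, so nobody always chose hard, and the lowest is 9, so nobody always chose easy. That is believable, since labs differ on whether this subgroup matters, which is why each sample needs its own count. A second fit would contain exactly the same people.

I will therefore run one mixed logistic regression on all 90 participants, with group, reward, their interaction, age, sex and clinic, plus participant intercepts and reward slopes. I will give group contrasts with confidence intervals at each payment and for the highest minus the lowest, and interpret them as usual.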